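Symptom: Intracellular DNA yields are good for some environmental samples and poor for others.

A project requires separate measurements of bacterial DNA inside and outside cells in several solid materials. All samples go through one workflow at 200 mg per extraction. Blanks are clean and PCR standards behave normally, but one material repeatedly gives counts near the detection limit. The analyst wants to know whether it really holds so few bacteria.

The usual approach is to bead-beat all the solids so that attached cells are included, but even a normal load can lose more DNA than those cells add. Particles may bind DNA or shield cells, although the cause is unproven. Separating cells first can improve yield. Returning the washed solids tends to help in soil, compost and sludge, but can forfeit almost everything in sediment.

For sediment, begin as follows.

1. To 200 mg, add 800 µL of 0.12 M sodium phosphate (pH 8) and 50 mg of acid-washed polyvinylpolypyrrolidone. Mix gently for two 5-minute periods, chilling between them.
2. Centrifuge at 500×g for 10 minutes at 4 °C and save the supernatant.
3. Wash and centrifuge twice more with 400 µL of buffer, pooling all supernatants.
4. Centrifuge the pool at 10,000×g for 30 minutes at 4 °C.
5. Purify extracellular DNA from the liquid without lysis. Bead-beat only the pellet in kit lysis buffer.

For soil, compost or sludge, use 5-minute washes in phosphate-buffered saline, first with 5 mM EDTA, then with 0.125% trypsin followed by its inhibitor. Keep the same spins, but lyse cells and solids together.

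Sediment evidence is limited and findings differ among laboratories, so confirm each choice. Spike replicates with distinguishable gram-positive cells, gram-negative cells and free DNA, about 10^7 copies each. After 15 minutes, fractionate them and extract pellet, solids and both combined, holding buffers constant. Measure unique single-copy targets by digital PCR, diluting to check inhibition.

Percent recovery equals 100 × copies per µL of eluate × elution volume in µL ÷ copies added.

**If the combination recovers less than the pellet alone, omit the solids or extract them separately.**

Use the results to set elution volumes and dilutions. Measure every spike in both fractions, because discarding solids does not guarantee purity. Also compare native 16S yields and profiles, since resident cells probably detach less readily. Cell-only extraction is unsuitable for eukaryotes because the slow spin removes larger cells.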